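Does a treatment stop at the target it was chosen for? Embryologists inject Smad6 mRNA into sea urchin eggs to silence the patterning signal BMP. Slightly too much also suppresses a second signal, Nodal, probably because their machinery is related. More tissue then changes identity than BMP loss would explain.

Immunologists inject clodronate liposomes into a mouse's abdomen to kill the macrophages there. The particles also drain into the blood and kill liver macrophages, whose contribution may be ascribed to the abdominal cells. Both tools reach a similar bystander that can influence the same outcome.

**Worked case**

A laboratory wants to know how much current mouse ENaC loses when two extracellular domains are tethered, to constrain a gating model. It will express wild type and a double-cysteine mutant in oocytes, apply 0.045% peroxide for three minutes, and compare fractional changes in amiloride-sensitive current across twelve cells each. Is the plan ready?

The comparison assumes that the treatment has only one way to affect the mutant differently, so any other route to inhibition will be absorbed into the answer. The intended tether corresponds to BMP or the abdominal cells. The bystander is each engineered cysteine reacting alone, and the model could inherit too large a tethering effect.

Peroxide can indeed inhibit this channel strongly through one unpaired cysteine. DTT fails to reverse the loss, possibly because the thiol is overoxidized. Unlike a liver, this bystander cannot be sampled separately in the same preparation, so the plan needs both single mutants.

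Give all four constructs 1 µM copper sulfate for about 40 seconds, starting with wild type. Wash, then apply 10 mM DTT for one minute. A link should change only the double mutant, outlast the wash and yield to DTT. Copper can link without inhibiting controls, but this is established for just one pair. Run peroxide on separate cells, and give the model the value from the reagent with the quieter controls.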